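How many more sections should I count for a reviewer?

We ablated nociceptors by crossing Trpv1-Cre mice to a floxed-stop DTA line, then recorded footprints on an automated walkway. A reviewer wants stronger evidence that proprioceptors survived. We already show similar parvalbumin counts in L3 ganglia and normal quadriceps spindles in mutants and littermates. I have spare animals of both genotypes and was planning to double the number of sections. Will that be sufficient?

A ganglion's parvalbumin count adds together neurons serving different muscles, and the mixture changes along the spine. At L3-L4, only about one proprioceptor in ten is of the back type. At mid-thoracic levels, about six in ten are.

These groups express different genes during development, and your driver catches back proprioceptors that express Trpv1 in the embryo. Multiply their share by the fraction killed to get the visible deficit. If half died, L3 would fall by about 5% and thoracic ganglia by about 30%. Quadriceps would show nothing, however many sections you cut.

Use your spare mutants and littermates to cover the trunk:

1. Harvest T6-T9 as well as L3-L4, and report neurons per ganglion for each region. Co-stain parvalbumin with Runx3 if you can, since parvalbumin alone includes some skin afferents.
2. Run VGLUT1 and neurofilament on anatomically matched pieces of erector spinae and quadriceps. Report how many innervated spindles and tendon organs you find. "Percent innervated" can look perfect when early neuron loss has prevented spindles from forming.
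3. Run VGLUT1 and ChAT on thoracic and lumbar cord. Count contacts on motor neuron cell bodies and proximal dendrites, treating the median (back) and lateral (limb) columns separately. Having both in one lumbar section helps rule out uneven staining.
4. Should that leave doubt, add in situ probes to the parvalbumin label: Tox for back, C1ql2 for abdomen, and Gabrg1 with Efna5 for limb. Their validation was around birth, so confirm that they work in your adult controls.

The warning sign is depleted back endings and median column contacts alongside normal limb values. In that case, tell the reviewer that trunk proprioception could contribute to your gait results.

Neither the extent of killing nor its behavioral effect is established, and the lineage may include only some back proprioceptors. You can estimate the vulnerable fraction at each level by crossing your driver to a reporter.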